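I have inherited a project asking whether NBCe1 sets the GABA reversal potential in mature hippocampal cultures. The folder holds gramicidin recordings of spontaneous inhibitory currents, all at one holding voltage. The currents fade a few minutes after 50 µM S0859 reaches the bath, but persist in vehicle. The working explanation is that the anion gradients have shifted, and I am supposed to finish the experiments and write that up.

I should test NBCe1 genetically, and check whether S0859 is blocking the receptors before interpreting these traces. At this concentration it can wipe out postsynaptic GABA-A responses in minutes, even with glutamatergic currents looking healthy. At one voltage, I cannot tell lost conductance from lost driving force. The evidence for the block is narrow, and its independence from transport is only presumed, so I need my own measurement.

I will puff 30 µM isoguvacine before, during and after treatment, with tetrodotoxin to remove changes in network firing. Using whole-cell recordings with defined chloride and strong pH buffering, I will step through several voltages and fit I = g(V − E_GABA). If 1 − g_drug/g_baseline exceeds vehicle rundown, I will match that block with gabazine and see whether the spontaneous currents fade similarly.

Then I will measure E_GABA with gramicidin after knockdown, checking transport through pH recovery. NBCe1 gets the credit only if E_GABA shifts with conductance preserved. For now, I can write only that S0859 reduced the currents, and that receptor and transporter inhibition have not been distinguished.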